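A midbrain researcher would naturally assume that cells sorted with the dopamine neuron reporter Pitx3-eGFP all make dopamine. Some have little or none of the machinery, and pooling them makes dopamine neurons seem richer in other transmitters' markers.

Likewise, a mouse GFAP-CreER line meant to delete genes in glia also reaches rare cells lining skin vessels. Surveys that stain only for expected cell types miss them. In both cases, the tool reaches further than its reputation.

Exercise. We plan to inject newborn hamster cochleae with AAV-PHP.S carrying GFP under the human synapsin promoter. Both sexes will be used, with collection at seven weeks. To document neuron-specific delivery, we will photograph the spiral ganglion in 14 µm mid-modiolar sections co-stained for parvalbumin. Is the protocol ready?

Solution. The survey inspects only the intended target, so other marked populations will go unrecorded. The promoter stands where the reporter and driver stood, and inner hair cells, like the vessels, lie outside the search. Specificity could be badly overstated.

In neonatally injected gerbils, this vector labels most inner hair cells despite its neuronal promoter. Hamsters need their own check, and thin sections sample too few of these cells. Substitute 220 µm sections perpendicular to the modiolus, the cochlear axis, retaining hair cell rows and their neurons. Add calretinin to identify inner hair cells, and score them positive when GFP exceeds mean non-neural background by two standard deviations. Report their labelled fraction beside that of the neurons.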